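A hasty observer would say that yeast given mating pheromone and sorbitol can answer only one signal at a time. In fact, the combination kills many cells, for unknown reasons, and the dead stop making reporters and can glow red. Survivors can answer both.

Likewise, a protein fragment used to displace a scaffold from the Golgi serves well in brief experiments on cultured neurons, but reduces survival over days. Dying neurons grow no axons, so regrowth looks more thoroughly blocked than it is. Both treatments injure the cells that must deliver the answer.

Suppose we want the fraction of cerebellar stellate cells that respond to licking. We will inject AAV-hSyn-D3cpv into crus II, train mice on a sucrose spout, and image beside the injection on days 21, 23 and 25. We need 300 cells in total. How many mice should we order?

Any estimate of cells per mouse assumes that they tolerate weeks of expression, and prolonged exposure can remove cells or leave them mute. Our vector corresponds to the fragment, and failing stellate cells to the silent yeast. We would overestimate yield and could undercount responders. Extra mice would only supply more damaged fields.

Limited evidence shows that these interneurons are bright by days 3–4 but usable only until about day 6, or day 12 with mannitol. Nobody knows why they die. Give 15% mannitol intraperitoneally, at 30 mL/kg, 15 minutes before the virus. Teach spout drinking before surgery, allow three days of recovery, and record on days 5, 7 and 9. Then divide 300 by the number of healthy cells that a pilot mouse still offers on day 9.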